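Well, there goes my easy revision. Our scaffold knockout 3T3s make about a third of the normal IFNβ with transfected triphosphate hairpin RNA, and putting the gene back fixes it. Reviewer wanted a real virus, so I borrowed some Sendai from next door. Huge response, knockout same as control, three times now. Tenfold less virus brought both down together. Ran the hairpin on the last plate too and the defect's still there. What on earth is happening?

Ask next door which strain it is. Wild-type Sendai can induce normal interferon in fibroblasts missing a partial contributor to RIG-I signalling, possibly because of its C and V antagonists. That's my main suspect, since the rescue supports your hairpin result and the dilution argues against saturation.

Compare it with C- or V-deficient Sendai and an unrelated virus (Newcastle disease virus, VSV M51R or influenza ΔNS1), including the rescued line. Test saved supernatants for IL-6 and IFNα, since the NF-κB and IRF7 branches can falter while IRF3 works.

Alternatively, the scaffold affects transfection, a late harvest hides a delay, or only short duplexes need it. Electroporate the hairpin, and separately lipofect a reporter mRNA. If electroporation erases the defect and the reporter is low in knockouts, suspect delivery. Measure Ifnb1 mRNA at 3, 6 and 9 hours after Sendai, and compare a longer triphosphate RNA.

Report the Sendai result regardless. Rescuable defects with other viruses would support your claim. Otherwise, narrow it to the stimuli affected.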